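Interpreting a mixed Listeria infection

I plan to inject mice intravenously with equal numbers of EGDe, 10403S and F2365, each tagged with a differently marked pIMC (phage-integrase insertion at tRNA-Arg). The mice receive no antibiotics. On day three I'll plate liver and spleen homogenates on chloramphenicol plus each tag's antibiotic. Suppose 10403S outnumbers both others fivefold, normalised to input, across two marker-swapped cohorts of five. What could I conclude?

pIMC cannot replicate on its own in Listeria. Its phage integrase inserts a single copy at the tRNA-Arg site, restoring the gene as it does so, and the tag is then copied with the chromosome at every division. Efficient excision requires a phage directionality factor that the vector does not supply, so the insertion is stable without antibiotics.

Could tag loss in the untreated mice nevertheless distort your counts? To create a fivefold gap, about 80% of both EGDe and F2365 would have to lose their tags while 10403S kept its own. Over a few tens of generations, that would take losses of roughly several percent per generation, far beyond what is expected of this kind of insertion. All three strains also carry the same backbone at the same site. Your selective plates should therefore report their proportions faithfully. Normalising to input accounts for an uneven inoculum, and the marker swap shows that the advantage follows the strain whichever of those markers it carries.

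Assuming the pattern is consistent among the ten mice, you can conclude that 10403S outcompetes EGDe and F2365 about fivefold in liver and spleen by day three after intravenous infection. This is a real difference in fitness in the host, reflecting some combination of organ seeding, survival and growth. Report it as a competitive index for each organ, and compare the log ratios using each mouse as one replicate.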